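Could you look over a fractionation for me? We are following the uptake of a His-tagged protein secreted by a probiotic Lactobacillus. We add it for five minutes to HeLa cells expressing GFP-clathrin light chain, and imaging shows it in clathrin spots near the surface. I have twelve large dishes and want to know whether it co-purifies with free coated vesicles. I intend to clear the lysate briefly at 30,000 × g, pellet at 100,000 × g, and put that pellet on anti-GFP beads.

Clearing at 30,000 × g and capturing from the 100,000 × g pellet is the usual route, and it fails when the cargo-bearing compartments are large enough to leave in the clearing spin. That is a real risk in infected leaves, probably because plant vesicles keep clathrin until they reach the early endosome. There, the slower pellet should be the first choice for capture.

Your cells are human, however. Their endocytic vesicles uncoat within seconds of budding, before fusing with endosomes, and the free coated vesicles you want are small. Go ahead as you proposed.

1. End the uptake on ice and wash off unbound protein. Keep everything cold to slow trafficking and uncoating.
2. Homogenize without detergent in a MES buffer at pH 6.5 with protease inhibitors. The mildly acidic buffer helps preserve coats.
3. Remove nuclei and debris at low speed, then run your clearing spin. Keep it brief, since a long run also sediments some small vesicles. Save an aliquot of each fraction to track recovery.
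4. Spin the supernatant at 100,000 × g for one hour and gently resuspend the pellet in the same buffer.
5. Incubate with anti-GFP beads, wash without detergent, and elute.
6. Blot input and eluate for His, GFP and the adaptor AP-2. Probe for transferrin receptor as a known cargo, and check that an ER marker is depleted.
7. Process cells lacking the GFP bait in parallel to reveal sticking to beads. Also add your protein to a homogenate of untreated bait cells to reveal binding after lysis.
8. Treat captured material with protease, with and without Triton X-100. Enclosed protein should survive only while the membranes are intact.

Specific recovery on the beads supports association with coated vesicles, and protection in the last step supports a location inside them.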